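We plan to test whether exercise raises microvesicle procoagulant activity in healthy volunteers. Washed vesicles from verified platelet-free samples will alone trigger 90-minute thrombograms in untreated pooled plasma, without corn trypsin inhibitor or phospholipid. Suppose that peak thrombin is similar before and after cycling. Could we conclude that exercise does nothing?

Stray platelets would be the usual concern, but you will have excluded them. I would look at how feeble your trigger is. When an assay medium resists a small input, responses come late and erratically, and may outlast the recording.

Here the resistance comes from the plasma's tissue factor pathway inhibitor (TFPI). Many resting curves will probably not finish, so their peaks will lack the alpha-2-macroglobulin correction and read too high. An inflated baseline and noisy duplicates could hide a real rise, so you couldn't draw that conclusion.

Leaving out those two additives isn't enough: you need to block TFPI. Incubate the plasma, including that for calibrators, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Collect the pool in low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, to keep background down. Before anyone cycles, confirm that treated blanks stay flat and resting samples give complete curves.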